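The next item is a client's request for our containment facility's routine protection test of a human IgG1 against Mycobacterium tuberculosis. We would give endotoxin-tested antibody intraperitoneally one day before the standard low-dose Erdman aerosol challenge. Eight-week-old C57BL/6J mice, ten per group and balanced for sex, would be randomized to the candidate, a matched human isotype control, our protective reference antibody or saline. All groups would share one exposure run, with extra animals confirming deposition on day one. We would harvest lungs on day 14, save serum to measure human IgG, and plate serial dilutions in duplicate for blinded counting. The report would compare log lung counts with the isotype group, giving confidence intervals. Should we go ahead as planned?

If the candidate group has lower lung counts, we need to be able to credit antigen recognition. Endotoxin could stimulate early innate control, but the antibody is tested for it. A load of human IgG1 could have effects of its own, but the matched isotype shares those, and saline will show whether they matter. Unequal infection is unlikely to favour one group when randomized animals share an exposure run, and the day-one lungs will confirm the dose. Antibody carried into homogenates could conceivably clump bacteria and lower colony counts, though two weeks of clearance followed by homogenization and dilution makes that a small risk.

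A negative result has several possible explanations too. Human IgG1 engages mouse Fc receptors and is recycled by mouse FcRn, so the species difference should not make it inert. Mice could mount a response that speeds its clearance, but that would probably affect the later part of this short experiment, and the terminal serum will flag unexpectedly low levels. If the run simply cannot reveal protection, our reference antibody should fail as well, which separates an uninformative assay from a weak candidate.

Day 14 falls largely before T cells begin to contain lung growth, so it suits an antibody given ahead of exposure. It will not tell us about durable control, but that is beyond this request. Ten mice per group could miss a small effect, and the confidence interval will show how much benefit remains compatible with the data. Balancing the sexes keeps their differences from masquerading as a treatment effect.

We should go ahead as planned. The existing groups cover the credible ways we could be misled, and the comparison with isotype will give the client a fair measure of early lung protection.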